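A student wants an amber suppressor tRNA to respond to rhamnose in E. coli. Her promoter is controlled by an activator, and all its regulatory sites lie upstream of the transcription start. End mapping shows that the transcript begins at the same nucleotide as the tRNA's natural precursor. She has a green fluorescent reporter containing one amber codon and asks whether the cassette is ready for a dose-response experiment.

Work backward from the signal. Fluorescence requires readthrough, which requires mature tRNA, which is cut from whatever the polymerase copies. An operator downstream of the start therefore becomes a foreign 5′ extension, and this can abolish suppression despite RNase P. That arrangement calls for a hammerhead ribozyme cleaving immediately before the tRNA.

Here every regulatory site lies upstream, so none is copied, and RNase P receives its usual leader. It follows that she can keep the cassette. She should titrate rhamnose and measure fluorescence per optical density alongside uninduced cells and a constitutive suppressor.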